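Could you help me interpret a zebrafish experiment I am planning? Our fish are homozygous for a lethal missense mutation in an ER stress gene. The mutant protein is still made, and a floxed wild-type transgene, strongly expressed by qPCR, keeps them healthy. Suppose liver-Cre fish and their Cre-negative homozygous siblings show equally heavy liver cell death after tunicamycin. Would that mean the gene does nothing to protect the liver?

No, because both groups might be impaired. In mice, a transgene can keep eIF2α S51A homozygotes apparently healthy yet fail lethally under acute ER stress, and its abundant mRNA adds little protein. That is a risk in your fish, so test it. Your comparison shows only what deleting the liver transgene changes. Challenge Cre-negative heterozygous transgene carriers alongside both groups, adding wild types if one allele may be insufficient. Analyze rescued homozygotes separately as possible partial loss-of-function mutants, and judge protection against the heterozygotes.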